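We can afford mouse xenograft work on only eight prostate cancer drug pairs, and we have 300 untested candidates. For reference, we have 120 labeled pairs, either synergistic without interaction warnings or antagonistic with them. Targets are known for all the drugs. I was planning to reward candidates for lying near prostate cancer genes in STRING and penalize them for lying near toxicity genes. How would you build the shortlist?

Change the features first, because your penalty would work against good candidates. Separation is s = d_AB − (d_AA + d_BB)/2, using mean nearest-neighbor shortest-path distances between and within the sets. It tends to be lower for synergistic, unwarned pairs whether the genes concern disease or toxicity. Propagation followed by enrichment tells these apart better.

1. Build the normalized adjacency matrix W from STRING edges scoring above 400.
2. For every pair, make p₀ uniform over its pooled targets. Update p ← 0.5Wp + 0.5p₀ until it converges.
3. Sort the non-seed probabilities, draw a line between the curve's endpoints, and keep genes ranked above the point farthest from it.
4. Obtain normalized enrichment scores by positive-tailed preranked analysis against separate disease and toxicity sets containing 5–500 genes.
5. Split the reference pairs into folds. Within training folds only, run rank-sum tests and inspect both directions. Select disease sets that are higher in synergistic pairs and toxicity sets that are higher in adverse pairs. General toxicity and liver injury are likely to qualify. Cardiotoxicity and neurotoxicity can remain reversed, so examine their overlap with disease genes and omit reversed sets.
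6. Still within training folds, choose each set's cutoff to maximize balanced accuracy. Expect values a little above 1.
7. Let disease sets vote +1 above their cutoff and −1 below, with toxicity sets voting oppositely. Average within each category, then average the two. Positive scores predict effective pairs.
8. Measure balanced accuracy and specificity on held-out prostate pairs. If they are acceptable, refit on all reference pairs and draw your eight from the top candidates.

Allow for roughly half of new adverse pairs slipping through, and possibly all of them in a particular cancer. Your labels also mix synergy with safety, and the approach may not transfer beyond kinase inhibitors and taxanes. Confirm synergy in cells and assess tolerability separately before starting the xenografts.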